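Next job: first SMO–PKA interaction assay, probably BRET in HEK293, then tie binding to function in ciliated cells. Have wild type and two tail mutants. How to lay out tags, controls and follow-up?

I'd put NanoLuc on the SMO C terminus and Venus on the PKA catalytic subunit, with flexible linkers and an extracellular FLAG after SMO's signal peptide. Pilot Venus at both ends of PKA.

- Start with 10 to 50 ng donor plasmid per 12-well dish well and titrate acceptor from zero to twentyfold excess, keeping total DNA constant. Replate into white plates and read at 24 to 48 hours with furimazine, near 460 and 535 nm.
- Subtract the donor-only ratio and plot against measured acceptor/donor expression. Specific binding should saturate.
- Use tailless SMO and an unrelated membrane donor as negatives, and a PKA regulatory subunit donor as the positive.
- Compare vehicle, 200 nM SAG and 1 µM vismodegib. Overexpressed SMO is often already active, so inhibition may give the larger change. Adding GRK2 can strengthen a weak signal.
- Check surface FLAG, since a mutant stuck in the ER can look like a nonbinder.

For function, express all three at low, matched levels in Smo-null fibroblasts, alongside empty vector. Starve at confluence, then measure ciliary SMO, ciliary PKA activity and Gli1 after 24 hours of SAG, in three independent experiments. The persuasive mutant reaches cilia normally but loses both binding and Gli1 induction. Score ciliary PKA separately, since a transcriptionally inactive mutant such as W622A/R632A/R633A can still suppress a ciliary phospho-VASP reporter. As a control for weakened suppression, add A635S, designed to turn SMO's PKA pseudosubstrate into a substrate. These mutants may behave differently in other systems, so check against wild type and empty vector in yours.

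If the BRET window stays small, try NanoBiT for sensitivity, or co-immunoprecipitation for independent confirmation, though weak binding may need crosslinking.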